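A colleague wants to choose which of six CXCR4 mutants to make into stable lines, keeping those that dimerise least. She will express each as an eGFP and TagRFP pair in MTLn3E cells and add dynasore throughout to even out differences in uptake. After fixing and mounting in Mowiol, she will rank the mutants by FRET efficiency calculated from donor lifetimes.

This ranking could discard the very mutants she wants. In such preparations, dynasore treatment puts extra light into both channels and lowers the apparent donor lifetime by roughly two thirds, so even a mutant that never pairs could look strongly dimerised. Equal dosing won't cancel the error, because dim cells are distorted more.

A substitute inhibitor would have to match vehicle for green intensity, red intensity and lifetime in cell-free, untransfected and donor-only wells, both unfixed and fully mounted. She should drop dynasore, knock down dynamin, and choose her lines from that ranking.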